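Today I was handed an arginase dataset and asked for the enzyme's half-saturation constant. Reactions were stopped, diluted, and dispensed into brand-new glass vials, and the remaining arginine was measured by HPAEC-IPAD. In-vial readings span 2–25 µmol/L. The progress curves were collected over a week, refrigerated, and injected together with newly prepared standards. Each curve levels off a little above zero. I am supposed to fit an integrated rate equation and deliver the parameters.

My fit will depend heavily on the lowest concentrations, so I need to know whether those tails are really arginine. It is barely retained on this column, and unwashed glass supplies a signal at the same position that builds up in storage. That could make an exhausted reaction look stalled and distort the constant. The new standards would miss the buildup.

My first instinct was to allow for adsorption, but correcting upward would worsen things. Instead, I will put pure water in vials from that lot and inject it immediately and after matching refrigeration times. I will express each peak as apparent arginine, b.

I anticipate under 1 µmol/L at first and a couple of µmol/L by a week, although support for those sizes is thin. A point with true in-vial concentration C is high by about 100 × b/C percent, so I want C above 20b. With b at 2 µmol/L, none would qualify.

If the blanks confirm this, I will request new curves in polypropylene, with stored blanks, before fitting anything.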